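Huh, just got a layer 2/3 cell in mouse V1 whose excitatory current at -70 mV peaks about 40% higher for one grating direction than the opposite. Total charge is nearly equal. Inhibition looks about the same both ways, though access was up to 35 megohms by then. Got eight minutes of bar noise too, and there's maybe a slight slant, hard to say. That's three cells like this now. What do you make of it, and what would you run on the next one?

My best bet is that excitation is tuned through timing: the same inputs are recruited both ways, but arrive more synchronously in the preferred direction. That gives a larger peak with equal charge. Your cells could inherit it or build it from spatially offset inputs with different kinetics.

The alternatives are noise, since peaks are biased when you pick the best direction afterward, and an asymmetric but separable receptive field whose nonlinearities change the waveform. Inputs with matching kinetics but different field sizes, orientations or surrounds could do this, because their time courses diverge during motion. That is possible in models but unproven in tissue, and it need not slant the noise map, which pools the inputs. I wouldn't conclude much about inhibition, as 35 megohms gives poor clamp at depolarized potentials.

First, cycle-average the three cells you have and compare F1 and F0, choosing the preferred direction on half the trials and measuring on the rest. A repeatable F1 difference with equal F0 supports timing. Also check whether the Fourier transform of the noise map has more power in the preferred direction's quadrants, which is easier to judge than a slant.

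On the next cell, I'd use cesium with QX-314, aim for access below 25 megohms, and run these in order:

1. Find the preferred axis quickly, starting around 0.04 cycles per degree and 2 Hz.

2. Run 15 to 20 interleaved trials each way at -70 mV, then repeat at the excitatory reversal, around 0 to +10 mV, while access is still good. Compare the phase of inhibition too, since equal amounts can still be differently timed.

3. Back at -70 mV, flash static gratings at eight spatial phases for 250 ms each, about 20 times. This is the key test for a kinetic gradient. Latency or decay should shift systematically with phase, and summing the responses in each order should predict the preferred direction.

4. If the cell holds, try 1 and 4 Hz, then more bar noise.

If the timing shift holds up, optogenetic silencing of cortex is the next step for locating it, though little excitation may remain in layer 2/3. If tuning persists without a shift, image glutamate at individual spines, using bar noise to compare their fields along the preferred axis and motion to see whether they're already tuned.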